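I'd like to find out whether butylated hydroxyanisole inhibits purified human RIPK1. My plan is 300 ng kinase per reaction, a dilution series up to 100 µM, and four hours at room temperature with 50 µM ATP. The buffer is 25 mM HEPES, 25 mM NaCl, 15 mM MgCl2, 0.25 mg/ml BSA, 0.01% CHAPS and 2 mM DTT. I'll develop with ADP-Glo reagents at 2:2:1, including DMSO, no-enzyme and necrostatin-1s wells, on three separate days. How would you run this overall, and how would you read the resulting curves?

Let's follow a RIPK1 molecule through the afternoon. We put it in a mild buffer with BSA and CHAPS to keep it off the plastic and DTT to keep it reduced. It meets BHA, then ATP, and begins phosphorylating itself and hydrolysing some ATP. Is it still working under similar conditions at hour four? If we assume 10–25 µl, we have roughly 5 pmol of kinase and 500–1,250 pmol of ATP, so exhaustion needs a hundred or more turnovers. RIPK1 is sluggish, making a long incubation reasonable. Some depletion or loss of activity would shift the apparent potency, but is unlikely to erase inhibition.

Our kinase is also at roughly 0.2–0.5 µM. That can limit the apparent potency of necrostatin-1s, but hardly affects a compound acting at micromolar concentrations.

Then we stop the reaction, and BHA meets the detection enzymes. Could it dim the light directly? It is now at 40 µM at most, and the engineered luciferase is fairly tolerant, so substantial interference is unlikely. Adding BHA to a fixed ADP/ATP mixture checks this easily.

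So we run it as planned, with matched DMSO, a short compound preincubation and ADP standards to confirm modest conversion, ideally below about 20%. We subtract no-enzyme background, normalise to DMSO and fit each day's curve. A dose-dependent fall towards the necrostatin-1s floor, with detection unaffected, means BHA inhibits RIPK1, with an IC50 specific to these conditions. A flat curve alongside working necrostatin-1s means no appreciable inhibition up to 100 µM.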